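A score that responds to an incidental trait will single out whatever is rich in that trait. Maps of Neanderthal ancestry offer an example. At fine scales, DNA that seldom recombines can show extra ancestry, as though selection favoured it. Probably the inherited segments there are simply longer and easier to detect, so the score partly measures detectability.

**Exercise**

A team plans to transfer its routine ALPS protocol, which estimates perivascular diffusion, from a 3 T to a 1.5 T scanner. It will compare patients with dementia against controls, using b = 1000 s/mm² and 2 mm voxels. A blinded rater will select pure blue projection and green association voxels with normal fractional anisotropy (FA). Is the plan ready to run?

**Solution**

The index counts all left–right diffusion, and the selection rule checks only each voxel's dominant direction. An unchecked contributor can therefore create a group difference. Left–right axons raise this score much as segment length probably raises detected ancestry. If controls retain more of them, the patients' perivascular deficit will be exaggerated.

The plan needs another step, because crossing fibres inflate ALPS without spoiling a voxel's colour or FA. Compute λ2/λ3, the middle tensor eigenvalue divided by the smallest, and black out the colour map above about 1.8. This cutoff may not transfer between scanners, so confirm on pilot scans that it darkens known crossings and spares coherent tracts. Fix it, place 2 × 2 voxel regions clear of black, and report the adjusted index alongside one from ordinary placement.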